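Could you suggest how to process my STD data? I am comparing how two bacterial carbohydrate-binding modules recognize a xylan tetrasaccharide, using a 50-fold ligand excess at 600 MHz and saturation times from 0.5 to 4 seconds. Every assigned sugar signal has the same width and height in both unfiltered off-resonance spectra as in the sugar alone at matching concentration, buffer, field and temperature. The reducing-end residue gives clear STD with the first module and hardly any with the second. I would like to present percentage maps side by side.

You can make those maps in the ordinary way. Weak STD becomes misleading when exchange with the protein broadens binding-site protons so much that they cannot be measured. Your signals keep their free-sugar widths and heights with both modules, so that has not happened here.

For each resolved proton, calculate STD = (I_off − I_on)/I_off at every saturation time. Fit the series to STD(t) = STD_max × (1 − exp(−k_sat × t)), and take STD_max × k_sat as the initial slope. Slopes are preferable to a single long saturation time because they reduce the bias from protons having different longitudinal relaxation rates.

Within each module's dataset, divide every slope by the largest and multiply by 100. Draw both maps with the same color scale, and identify any overlapping signals that you could not separate.

The weak reducing-end response can be read at face value: that residue makes relatively little close contact with the second module. If its STD is indistinguishable from noise, write "no contact detected." The percentages compare contact patterns and do not rank affinities.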